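# Brief serum withdrawal lowers IgE switching in mouse B cells while IgG1 looks normal

When mouse B cells are stimulated with IL-4 and anti-CD40 to switch antibody class, short spells without serum selectively reduce switching to IgE. Two 6-hour serum-free periods in the second half of a 96-hour culture are enough to lower the IgE-positive fraction, even with both stimuli present throughout. Switching to IgG1 is nearly unchanged. If a treatment or labeling step takes your cells out of serum, normal IgG1 therefore cannot tell you that the step is harmless. With controls left in serum, you could blame the treatment for an IgE loss caused by the medium.

The loss occurs because fetal bovine serum supplies glucocorticoid activity. Although best known as immunosuppressants, glucocorticoids act directly on these B cells to support IgE switching. Blocking their receptor lowers IgE and spares IgG1 even when serum is present.

Add corticosterone or dexamethasone during each serum-free period. Either works at 100 ng/mL, alongside 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 (both stimuli are at twice these concentrations for the first 48 hours), with the cells washed and returned to serum medium afterward. This restores IgE switching without adding protein, though not necessarily to the same level as serum. B-27, a defined supplement containing corticosterone, restores it fully when added at 2%, but also contains albumin, which binds many drugs.

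Added steroid has effects of its own, even in two 6-hour pulses. In serum-containing medium, both steroids push IgE above its usual level, and dexamethasone also slightly raises IgG1 and shifts gene expression in IgE-positive cells toward that of antibody-secreting cells. Give treated and control wells the same serum-free periods and the same steroid dose.

The loss and rescue are known for mouse splenic B cells otherwise grown in 15% fetal bovine serum. Whether they extend to human cells or continuous serum-free culture, or whether charcoal stripping or a new serum lot shifts IgE, isn't established. To check a different system, split the same stimulated cells between your planned serum-free steps and identically washed steps with serum, then compare the final IgE-positive fractions. A consistent drop without serum means your assay is affected.

If you measure only IgG1 switching in these mouse cultures, brief withdrawal without a supplement is fine. If you measure IgE, expect a loss and supplement every serum-free period by default. Use B-27 when added protein is acceptable, and 100 ng/mL corticosterone or dexamethasone when it is not.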